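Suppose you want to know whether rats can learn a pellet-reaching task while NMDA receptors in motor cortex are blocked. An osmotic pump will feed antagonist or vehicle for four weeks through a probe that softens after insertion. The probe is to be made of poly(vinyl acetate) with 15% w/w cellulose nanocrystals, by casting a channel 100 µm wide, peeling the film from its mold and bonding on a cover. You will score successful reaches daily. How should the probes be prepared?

A rat that learns normally tells you about receptor blockade only if the antagonist reached its cortex. Two changes to this design matter most: press the film on its mold, and narrow the channel to 50 µm.

Cast channels look attractive because they leave the mold deeper than pressed ones. In this material, however, a cast channel 100 µm wide loses half to three quarters of its depth during soaking and thermal bonding. The finished devices fail flow tests more often and need more than double the syringe force. Pressed channels hold their shape through bonding. Even so, at least some pressed 100 µm channels collapse in rat cortex after passing a bench test, which is why implants should be narrower.

1. Prepare a PDMS mold with a 50 µm channel and two angled side outlets, which gather less debris than one opening at the tip.
2. Cast the composite from DMF and dry it under vacuum at 60 °C for one week.
3. Leave the film on the mold, place both between PTFE sheets, and press at 90 °C for one hour. The ideal pressure is not known, so begin with the lowest that brings channels through bonding intact. Stamping the mold into a flat film under these conditions gives no usable channel.
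4. Demold the film, and soak it and a pressed cover overnight in water at 20 °C.
5. Bond the layers at 50 °C for 15 minutes.
6. Submerge each probe and drive air through it at 100 µL/h from a 3 mL syringe. Keep it only if bubbles emerge from the outlets alone and plunger force stays below 1000 g.

Expect to reject about four in ten. For twenty rats, build about forty pressed 50 µm probes, and assign only those that pass to the antagonist and vehicle groups.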